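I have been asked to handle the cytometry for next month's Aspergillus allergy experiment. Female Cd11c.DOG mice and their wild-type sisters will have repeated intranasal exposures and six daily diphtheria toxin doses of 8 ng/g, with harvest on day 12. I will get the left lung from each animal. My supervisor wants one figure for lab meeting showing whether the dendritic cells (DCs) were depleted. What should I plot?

My habit would be to plot total MHCII+CD11c+ cells, but that would make a working toxin look useless. Under this regimen, conventional DCs decline while CD64+ inflammatory DCs climb above control levels, so the total does not drop. Narrowing to CD11b+ DCs will not help, because that gate holds the CD64+ cells too.

I therefore need XCR1, Mgl2 and CD64 in the tube with MHCII, CD11c and CD11b. I will take macrophages out with MerTK and Siglec-F. If I dumped everything CD64+, I would throw away the increase I ought to show.

The figure needs separate panels for XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs, with numbers and proportions beside the totals. The sisters provide the baseline, having had the same fungus and toxin.

I will also check that alveolar macrophages and plasmacytoid DCs drop, while expecting interstitial macrophages to stay. Should cDC1s and alveolar macrophages remain, I will revisit toxin, dosing and genotypes. With conventional subsets down and CD64+ DCs up, I will tell the lab that the toxin worked and show both.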